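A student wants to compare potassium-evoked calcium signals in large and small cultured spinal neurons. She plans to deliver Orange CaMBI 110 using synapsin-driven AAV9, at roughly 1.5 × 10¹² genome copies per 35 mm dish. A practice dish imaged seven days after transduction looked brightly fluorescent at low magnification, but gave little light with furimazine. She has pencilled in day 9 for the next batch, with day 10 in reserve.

She should record the next batch on day 4 after transduction, and transduce separate dishes later as backups.

**1. Why is a longer wait unlikely to help?**

Excess CaMBI 110 aggregates into fluorescent puncta, which can be widespread by day 5 at this dose. Affected neurons emit little bioluminescence and fail to respond. Her bright practice dish was probably already too old, and both proposed dates are later still.

**2. How can she confirm the right day?**

Day 4 is only loosely established, so she should score puncta under high magnification daily from day 3. Cultures are ready when fluorescence is diffuse and a sister dish's bioluminescence rises with about 30 mM potassium. Dim cells justify another day only if their fluorescence is faint and smooth. Speckled cells call for a new culture, recorded sooner or given less virus.

**3. Which neurons belong in the size comparison?**

Only diffuse neurons belong, even on day 4. She should classify them before seeing their traces and report exclusions for each size group, because a group with more puncta would falsely appear less responsive.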